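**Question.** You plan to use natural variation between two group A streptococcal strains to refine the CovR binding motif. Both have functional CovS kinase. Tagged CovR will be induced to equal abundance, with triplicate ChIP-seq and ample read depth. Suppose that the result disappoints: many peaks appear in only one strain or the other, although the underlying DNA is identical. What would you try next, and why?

**Model answer.** With sequence and protein quantity held constant, the condition of the protein remains uncontrolled. A molecule that cycles between forms with different binding preferences can produce different maps wherever cells strike a different balance between those forms.

Having a functional kinase does not fix that balance: one strain's CovR can be about five times as phosphorylated as another's. Low phosphorylation can weaken promoter peaks while adding peaks elsewhere, so each strain may lack sites seen in the other. Fitting a motif to these differences would credit sequence with effects of protein state. Other laboratories' findings are mixed, making this a hypothesis to verify.

I would stop treating equal abundance as proof of comparability, and repeat both strains together at low and fourfold higher induction, for example 50 and 200 ng/ml anhydrotetracycline. For each condition I would measure phosphorylation by Phos-tag, including a heated control and keeping the other extracts cold because phospho-aspartate is labile.

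Since peak number is no measure of activity, I would follow enrichment at every site, analysing promoters and non-promoter regions separately. Widespread weak peaks that grow with induction would suggest a global activity difference. Extra induction may not recover everything, especially sites favoured by low phosphorylation, so I would weigh even absences at both doses against the measured fractions before using them to refine the motif.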